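A microscopist would naturally discard the brightest cells in a protein transport assay as artefacts. But those cells, which make the most cargo, are where depleting the export protein SEC23A clearly slows delivery. With little cargo it hardly matters, probably because its relative SEC23B can manage alone.

Likewise, steroid-treated zebrafish larvae may show intact muscle when fixed at rest. A short spell of warmth, which sets them swimming, reveals fibres that detach, probably because these finally bear some strain. In each case, spare capacity seems worthless until something draws on it.

**Exercise**

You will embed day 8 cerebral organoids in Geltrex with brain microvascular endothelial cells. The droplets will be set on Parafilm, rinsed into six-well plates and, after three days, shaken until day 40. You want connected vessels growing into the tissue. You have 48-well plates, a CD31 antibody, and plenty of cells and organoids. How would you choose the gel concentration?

**Solution**

The tempting shortcut is to grow the endothelial cells alone in a dilution series. Those wells correspond to the dim cells and resting larvae, while rinsing and shaking correspond to heavy cargo and swimming. With no load on the gel, you would undervalue firmness and choose about 40%, which is too fragile.

The parallels cannot tell you that the organoid also changes the outcome, so shaking gel alone would not be enough. The droplet is a temporary carrier, whose breakdown brings the cells to the tissue surface. Networks form there from 80% gel, although it supports barely any by itself.

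Begin at 80%, since 60% breaks easily and 95% gives sparse, discontinuous vessels. Mix 5 µL of cells at 10 million per mL with 20 µL of Geltrex on ice, embed, and set for 30 minutes at 37°C. Compare neighbouring concentrations through the real transfers and shaking, scoring intact droplets, CD31 coverage and ingrowth.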